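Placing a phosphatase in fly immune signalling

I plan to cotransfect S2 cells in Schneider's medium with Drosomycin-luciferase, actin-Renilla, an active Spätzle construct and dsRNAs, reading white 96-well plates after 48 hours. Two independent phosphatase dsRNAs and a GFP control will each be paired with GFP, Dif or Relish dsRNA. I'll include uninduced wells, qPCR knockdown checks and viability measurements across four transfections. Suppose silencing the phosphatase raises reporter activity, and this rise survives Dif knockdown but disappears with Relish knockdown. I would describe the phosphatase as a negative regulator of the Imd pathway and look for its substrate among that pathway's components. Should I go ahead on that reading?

The proposed reading depends on Dif knockdown disabling Toll signalling and Relish knockdown affecting only Imd signalling. The technical risks are reasonably covered. Two independent dsRNAs make an off-target effect unlikely, Renilla and viability measurements address transfection differences and cell loss, and pairing with GFP dsRNA balances the dose. However, all these checks could pass while the pathway assignment is wrong.

Spätzle activates Toll, which can drive Drosomycin through either Dif or Dorsal. Although Dif dominates this response in adult flies, S2 cells also express Dorsal. A rise caused by releasing a brake on Toll could therefore survive an excellent Dif knockdown. The qPCR would confirm loss of the transcript without revealing that the pathway still works.

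Dependence on Relish does not resolve this. The Drosomycin promoter accepts input from both pathways, and Relish can partner with Dif or Dorsal. Removing it could erase the rise even if the phosphatase acts near Pelle or Cactus, although results differ between labs on whether Toll-driven Drosomycin activity needs Relish. Nothing in the design deliberately stimulates Imd, either. The uninduced wells would show whether the rise needs Spätzle, but a rise without it could reflect basal activity in either pathway. An Imd role remains possible, yet a Toll regulator could plausibly produce the same pattern and send the substrate search towards the wrong proteins.

The risk of misassignment is substantial enough to postpone that search and make two additions. First, include a combined Dif and Dorsal knockdown, confirming that it abolishes the ordinary Spätzle response. Second, test the phosphatase dsRNAs on a Diptericin reporter with an Imd stimulus, such as PGRP-LC expression, and no Spätzle. If the original rise survives the double knockdown and the Diptericin response also increases, the Imd reading becomes reasonably secure. Until then, the result supports only a Relish-dependent increase in Drosomycin reporter activity.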